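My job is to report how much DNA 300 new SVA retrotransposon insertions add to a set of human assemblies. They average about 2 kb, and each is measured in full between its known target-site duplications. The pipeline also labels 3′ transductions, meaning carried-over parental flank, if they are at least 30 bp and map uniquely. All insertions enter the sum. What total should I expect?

That labelling step has rigid requirements, and rigid requirements undercount whenever real cases fall outside them. Here some probably will. SVA transductions can be about 9 bp, often just the parent's target-site duplication, and longer ones can match several sibling copies. If I were reporting transduction frequency, I'd need to check parental flanks and sort through those hits.

To bias my total, though, a missed label would have to remove bases or whole insertions from it. It does neither. A 9 bp transduction lies between the boundaries and gets measured whatever the pipeline calls it.

I expect about 600 kb, from 300 times 2 kb. I'll leave the length and mapping settings alone, add up the full insertion lengths, and report that sum.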